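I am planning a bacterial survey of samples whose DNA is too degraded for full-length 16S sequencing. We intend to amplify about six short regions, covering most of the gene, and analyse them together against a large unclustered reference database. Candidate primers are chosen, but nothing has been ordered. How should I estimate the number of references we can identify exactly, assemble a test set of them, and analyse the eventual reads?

Data of this kind come from amplifying each region separately from broken templates, so you observe a few windows on each gene. References that agree within those windows are indistinguishable, whatever lies outside them. In a crowded database, most entries have at least one such partner.

Coverage therefore overstates resolution. For unclustered Greengenes, expect six error-free regions spanning 80% of the gene to single out only about 40% of sequences, where V4 manages about 20%. The evidence is limited to one panel and database, so check your design this way.

1. Prepare the references. To be comparable with those rates, keep distinct sequences, expand entries with up to three ambiguous bases, and drop the rest of the ambiguous entries.
2. Simulate PCR across the complete database with about two mismatches allowed per primer, retaining only sequenced bases between the primers.
3. Collect entries with identical results in every region into groups. A failed region counts as a separate state.
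4. Divide the number of amplified, single-member groups by the number of entries to obtain p. Recalculate as each region is added.
5. For K unique test sequences with 99% probability, sample the smallest N for which Np − 2.33√(Np(1−p)) ≥ K. Without a count, start near 0.39 and reduce it for design differences. At 0.35, a target of 200 needs about 650 draws.
6. Verify uniqueness against all references, and compare the yield with Np.
7. Sort real reads into regions by primer, and estimate a single abundance vector from all regions by maximum likelihood. Present inseparable references as groups.
8. Use a mock community to assess precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q denotes its candidates' normalised frequencies.

Expect much smaller groups, with most entries still sharing one. If you only need genera, a single region will often do.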